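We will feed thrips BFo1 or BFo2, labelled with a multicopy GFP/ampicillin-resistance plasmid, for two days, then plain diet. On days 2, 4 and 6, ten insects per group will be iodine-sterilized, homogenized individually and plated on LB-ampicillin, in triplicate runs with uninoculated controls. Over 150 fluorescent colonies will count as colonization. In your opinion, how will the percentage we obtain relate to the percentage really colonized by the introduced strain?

Let's put two populations on the board: insects carrying an established population of our strain, and insects yielding over 150 fluorescent, resistant colonies. Our uninoculated controls check for false positives from native flora, but they can't reveal introduced cells that have lost their label.

So could plasmid loss separate the two? There is no selection on plain diet, and loss needn't cancel between BFo1 and BFo2, since they may grow and maintain the plasmid differently. However, a multicopy plasmid is rarely missed at division, and we have only four days of chase in a gut with limited room for growth. As a rough illustration, 1% loss per generation over twenty generations leaves about 80% labelled. We also score a threshold: an insect that should yield 3,000 colonies must lose the label from 95% of its bacteria to turn negative. That would take severe instability or a heavy GFP burden, so we should expect to miss mainly borderline insects.

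The other difference is that a plate counts passengers as well as residents. Iodine cleans the outside, but on day 2 the gut still holds recently eaten bacteria, which could exceed 150. After two to four days of plain feeding, most passengers should have gone.

We should therefore expect our percentage on days 4 and 6 to be close to the percentage really colonized at that threshold, perhaps slightly below it. Plasmid loss is unlikely to change the conclusion. Day 2 is best read as uptake plus early colonization.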